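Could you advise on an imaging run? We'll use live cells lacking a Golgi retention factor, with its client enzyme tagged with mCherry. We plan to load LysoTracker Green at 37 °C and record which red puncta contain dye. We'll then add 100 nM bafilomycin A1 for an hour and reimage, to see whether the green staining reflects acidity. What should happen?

Reply: Your inhibitor acts at several places in the cell, and such drugs mislead when a second affected process feeds the measurement. Mirin, used to stop the digestion of reversed DNA replication forks, may also encourage their formation and so exaggerate how many are normally destroyed. Likewise, prolonged bafilomycin can leave a poorly retained enzyme in the Golgi, apparently unable to exit, and disguise its usual destination.

For that to catch you, you would have to infer the destination from treated cells. You record location beforehand, and use the drug briefly for its textbook purpose of collapsing a proton gradient. LysoTracker is a weak base that needs that gradient to accumulate.

Expect the green puncta to fade substantially. Go ahead with your usual vehicle dish and identical exposures, and read drug-dependent fading as confirmation that the stained compartments were acidic.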